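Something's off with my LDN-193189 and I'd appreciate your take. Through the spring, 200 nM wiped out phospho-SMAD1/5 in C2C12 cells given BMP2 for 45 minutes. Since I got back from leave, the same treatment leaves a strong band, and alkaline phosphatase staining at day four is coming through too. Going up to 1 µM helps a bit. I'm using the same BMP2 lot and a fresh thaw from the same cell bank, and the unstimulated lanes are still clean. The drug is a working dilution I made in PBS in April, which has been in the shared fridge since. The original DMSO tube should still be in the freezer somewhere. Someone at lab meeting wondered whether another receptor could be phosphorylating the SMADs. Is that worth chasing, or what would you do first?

I'd replace the PBS dilution before chasing another receptor. LDN-193189 is poorly soluble in neutral buffer, and over months it can precipitate, stick to the tube or degrade. Partial rescue at 1 µM fits with having much less drug than the label says.

One blot should settle it:

1. Find the DMSO stock, warm it to room temperature, vortex and check that no crystals remain. Make intermediate dilutions in DMSO, then add them to warm medium just before use.
2. Pretreat for 30 to 60 minutes with fresh drug at 50, 200 and 1,000 nM, alongside the April dilution at 200 nM. Include unstimulated and BMP2-only wells, with DMSO matched at 0.1% or less.
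3. Add a well with 1 to 3 µM DMH1 or 1 µM K02288 if you can borrow either, as an independent inhibitor.
4. Give your usual BMP2 for 45 minutes, then blot for phospho-SMAD1/5 and total SMAD1.

If fresh 200 nM clears the band, discard the PBS tube and carry on. If it fails but the other inhibitor works, the DMSO stock is suspect too, so order new powder. I'd also just reorder if the tube is missing or its history is doubtful. Check which salt you receive, since molecular weight and solubility differ.

If new compound fails as well, recheck the dilution arithmetic and BMP2 concentration, and ask whether the serum or medium changed while you were away. Only then would I look at receptors, starting with ALK2 and ALK3 knockdown. It's a long shot, because BMP2's usual type I receptors are all LDN-sensitive and these same cells responded in the spring.

Keep the stock in single-use DMSO aliquots at −20 or −80 °C, protected from light. Once the blot looks right, repeat the alkaline phosphatase assay with fresh drug at each medium change, and flag any other experiments that used the April tube after your last good result.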